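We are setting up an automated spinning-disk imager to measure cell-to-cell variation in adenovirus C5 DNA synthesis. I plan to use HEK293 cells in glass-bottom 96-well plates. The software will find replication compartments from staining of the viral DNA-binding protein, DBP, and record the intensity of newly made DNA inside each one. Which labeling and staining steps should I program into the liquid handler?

Most people would start by scaling down the EdC and copper click protocol that works on A549 coverslips. In HEK293 or HER911 cells, however, that protocol leaves replicating viral DNA without useful signal, whatever the plate or camera. Your software would find compartments and then measure variation in background.

Program an addition of 5-vinyl-2′-deoxyuridine (VdU) to a final 50 µM at 16 hours after infection, skipping one column of infected control wells. Schedule fixation for hour 20, followed by permeabilization and the DBP antibodies. Then have the handler dispense 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS into every well, hold the plate at 37°C for 4 hours, and wash. Fill the dye reservoir with fresh solution for each run.

Although XFD488-6MT or 5-TAMRA-6MT may suit your preset channels, both fail to detect the label here. Configure a channel for the DNA-intercalating AO-6MT, and export its intensity within each DBP mask after subtracting the background from the control column.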